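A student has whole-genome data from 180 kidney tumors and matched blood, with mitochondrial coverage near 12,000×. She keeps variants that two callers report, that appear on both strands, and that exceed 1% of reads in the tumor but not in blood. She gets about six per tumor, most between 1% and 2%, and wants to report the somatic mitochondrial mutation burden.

**1. The usual approach counts every passing call. What is wrong with that?**

It may overcount severalfold. Depth only reduces sampling noise. A systematic error can fool both callers, occur on both strands, and land just above 1% in the tumor but just below it in blood. Her crowd of calls near the cutoff is a warning.

**2. How should she choose a cutoff?**

She should default to 5% and plot the calls above it by substitution, strand and trinucleotide context. Outside the control region, expect mostly heavy-strand C>T and light-strand T>C. She then plots 1–2%, 2–3% and 3–5% separately, looking for excess T>G and weaker strand bias. She goes lower only if every added bin resembles the calls above 5%.

**3. Suppose T>G forms 43% of a bin and 5% of the higher calls. What follows?**

If real mutations share one spectrum, at least about (0.43 − 0.05)/(1 − 0.05) = 40% of that bin is artifact. She should leave it out of the burden and label it unresolved, since it may also hold real mutations.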